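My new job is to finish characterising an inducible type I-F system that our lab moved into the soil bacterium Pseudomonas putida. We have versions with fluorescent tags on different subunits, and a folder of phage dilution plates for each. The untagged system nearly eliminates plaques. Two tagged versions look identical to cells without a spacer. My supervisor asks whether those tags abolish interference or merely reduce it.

A plaque reflects many rounds of infection, so partial immunity can leave no visible trace even when full immunity is dramatic. My plates therefore cannot answer her. I will induce each strain, then prepare three independent competent batches and transform empty, protospacer-bearing and escape-mutant plasmids separately. My measure is log10(empty efficiency / target efficiency), less the no-spacer value. If target colonies are consistently scarcer while escape matches empty, the tagged complex still works. The evidence for better sensitivity is limited, so I will test a known weak variant beside the untagged parent.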